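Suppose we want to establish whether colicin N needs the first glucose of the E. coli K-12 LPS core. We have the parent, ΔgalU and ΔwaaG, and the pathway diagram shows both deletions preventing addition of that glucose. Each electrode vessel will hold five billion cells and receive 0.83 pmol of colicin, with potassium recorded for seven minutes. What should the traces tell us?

A hasty reading would take strong ΔgalU efflux as proof that glucose is dispensable. But count the molecules. The dose is 100 per cell, against about a million LPS molecules. If interrupted supply leaves a fraction f glucosylated, receptors per colicin equal 1,000,000f/100. A hypothetical f of 0.01 still gives a hundredfold excess. Deleting the transferase WaaG blocks attachment itself, so only that deletion should reliably flatten the trace. Therefore test the requirement with ΔwaaG, confirming in three independent efflux runs that it matches untreated cells, whatever its growth suggests. Examine ΔgalU's LPS, because f was assumed.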